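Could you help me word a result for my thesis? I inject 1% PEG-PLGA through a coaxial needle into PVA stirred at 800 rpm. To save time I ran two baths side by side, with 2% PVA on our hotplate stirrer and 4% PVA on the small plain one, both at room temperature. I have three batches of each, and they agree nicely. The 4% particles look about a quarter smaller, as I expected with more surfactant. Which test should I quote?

No test on those six batches can credit the difference to PVA, because each concentration had its own stirrer. Two models set to the same rpm can give mean diameters about a third apart, enough to explain your whole result. Your close replicates are no protection, since each trio shares one instrument's bias. You might calculate from the rough 1/rpm scaling that the dials would have to be absurdly wrong, but a dial does not measure the agitation in the beaker.

Swap the baths and make three more batches of each, with the same vessel, bar and needle. Measure at least 200 particles per batch. Then fit log(mean diameter) = PVA + stirrer + interaction to the twelve batch means. Claim a surfactant effect if it shows within each stirrer, and give both estimates if they differ.

Stirrer differences are poorly characterized, so only the swap will tell you how your two behave. Meanwhile, write down the sizes and state that PVA concentration and stirrer both changed, however well the trend suits theory.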